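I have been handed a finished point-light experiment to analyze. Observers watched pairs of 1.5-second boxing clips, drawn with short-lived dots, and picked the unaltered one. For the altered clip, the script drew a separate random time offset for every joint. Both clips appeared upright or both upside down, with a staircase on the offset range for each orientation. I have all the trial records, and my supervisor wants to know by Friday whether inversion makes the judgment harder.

Before fitting anything, I should ask whether these stimuli could reveal an inversion cost. The design that would worry me moves each arm or leg in time as one piece. Its limbs stay coherent, the altered figure probably still passes for a person, and thresholds come out similar in both orientations. With that design I would need new stimuli, with the joints of each limb out of step.

Here, though, every joint got its own offset. A wrist is already out of step with its elbow and shoulder, so that worry does not apply and the ordinary analysis will do. Reusing offsets across limbs would probably matter mainly for matching a whole-limb control, which this question does not require.

So I will fit proportion correct against offset range for each observer and orientation, inspect the fits, and read off the 75 percent points. Then I will divide each inverted threshold by its upright partner, average the log ratios, and convert the mean and its confidence interval back to ratios. An interval wholly above one will let me report an inversion cost.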